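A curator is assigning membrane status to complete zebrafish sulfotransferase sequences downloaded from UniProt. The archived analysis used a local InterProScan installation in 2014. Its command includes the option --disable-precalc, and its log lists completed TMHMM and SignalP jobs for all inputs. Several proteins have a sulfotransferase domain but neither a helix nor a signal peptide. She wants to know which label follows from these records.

A hasty verdict of "undetermined" would throw away valid predictions. To see why, trace the two routes by which a report can lack a helix.

On the first route, the software recognizes a sequence and retrieves stored matches. If those exclude a licensed predictor, its field stays empty whatever the protein contains. This is the likely explanation for the web service omitting transmembrane segments from exact UniProt matches around 2013. Changing one residue restored them, presumably by preventing recognition.

On the second route, the predictor examines the sequence and finds no helix. That blank carries information about the protein.

It follows that a negative is usable when the predictor actually ran and the sequence was complete. The curator's command turned off precalculated lookup, closing the first route regardless of where the sequences came from. The log confirms that the predictors ran, and the inputs were full length.

She should therefore read the output normally, label the proteins without anchors as predicted soluble, and cite the software version and settings. No substitution or repeat run is needed.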